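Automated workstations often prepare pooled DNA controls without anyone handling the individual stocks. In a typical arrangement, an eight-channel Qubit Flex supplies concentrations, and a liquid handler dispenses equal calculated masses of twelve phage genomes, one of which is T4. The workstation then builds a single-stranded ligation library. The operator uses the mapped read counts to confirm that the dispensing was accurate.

Accurate dispensing will not yield equal counts. The dye appears to under-report glucosylated, hydroxymethylated DNA about threefold, so the robot delivers surplus T4. Multiple displacement amplification would severely deplete this DNA, but ligation keeps enough to give roughly two to three and a half times the programmed share.

Before adjusting the robot, weight T4 by 3 and each ordinary genome by 1, then divide by the total. With eleven ordinary partners, T4's expectation rises from 8% to 3/14, or 21%. This weight is approximate, so verify it by comparing the purified stocks' absorbance-to-dye ratios.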